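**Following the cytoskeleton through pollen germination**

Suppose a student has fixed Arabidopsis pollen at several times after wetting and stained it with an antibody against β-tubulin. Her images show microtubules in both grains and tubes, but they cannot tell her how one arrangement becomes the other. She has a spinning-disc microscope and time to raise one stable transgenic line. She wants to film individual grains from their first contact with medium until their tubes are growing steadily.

The choice of reporter largely decides this experiment. Tagged tubulin, although dependable in somatic cells, stays mostly diffuse in Arabidopsis grains. This applies even to pollen-expressed isoforms under native promoters in their own mutants, and a stronger promoter is unlikely to help. EB1 fusions also fail to mark the arrays.

The student should instead transform wild-type plants with LAT52::mCherry-MBD, which places the fluorophore at the N-terminus of the MAP4 microtubule-binding domain. She should verify the domain's source before ordering, since the conventional domain is mammalian but the pollen marker has been described as Arabidopsis-derived.

Next, she should choose a moderately fluorescent line with filaments in both grains and tubes and make it homozygous. Germination, tube growth and fertility should remain normal, which she must confirm. To film, she starts with dry grains in a humid dish and adds germination medium containing 0.5% agarose.

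The evidence is qualitative, and laboratories report mixed results. She should therefore check both stages against immunostained wild-type pollen and discard lines with excess bundling.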